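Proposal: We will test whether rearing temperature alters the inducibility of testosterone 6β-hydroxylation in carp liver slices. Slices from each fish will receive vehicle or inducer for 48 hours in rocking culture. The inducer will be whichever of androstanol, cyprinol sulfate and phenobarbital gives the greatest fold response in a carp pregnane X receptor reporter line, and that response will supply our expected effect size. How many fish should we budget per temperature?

Review: The number of fish rests on an effect size borrowed from a different preparation. Two preparations with the same receptor may begin responding at similar doses and still level off at very different heights, because the surrounding cell also governs the outcome.

You are borrowing both the height and the choice of compound from reporter cells, and applying them to liver tissue, which may dispose of steroids and bile salts more quickly. If your chosen inducer underperforms, the experiment will be underpowered and a real temperature effect could be missed.

Zebrafish hepatocytes give grounds for concern. There, reporter potency carries over approximately, while the order of maximal effects does not: phenobarbital, despite the absence of the constitutive androstane receptor in fish, gives about twofold higher activity than the better reporter agonist androstanol. Clearance is only a proposed explanation, and carp slices may differ.

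Please schedule a pilot before fixing numbers. Test all three compounds in slices from several fish, over ranges suggested by the reporter, with phenobarbital reaching about 3 mM and viability monitored. Fit half-maximal concentration and maximum separately. Then select the inducer, and calculate the sample size, from the slice maxima and their variation between fish.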